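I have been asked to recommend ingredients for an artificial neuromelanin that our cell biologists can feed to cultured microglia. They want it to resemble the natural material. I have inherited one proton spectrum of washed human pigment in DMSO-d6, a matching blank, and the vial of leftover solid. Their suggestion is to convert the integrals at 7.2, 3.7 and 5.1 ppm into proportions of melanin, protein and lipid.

Only about a twentieth of this pigment dissolves, so minor compounds clinging to it can loom large in an initial extract. The blank tells me nothing about those. If I trust these integrals, I could build the recipe around impurities.

That makes the leftover solid my best resource. I will extract it three more times, each with 0.7 mL of new DMSO-d6 and two days of very slow stirring, without sonicating. Each centrifuged supernatant gets the same water-suppressed acquisition, around 8,000 scans at 400 MHz. I also need DOSY, to flag whatever outruns dolichol's 5.1 ppm signal.

What should survive? I expect dolichol at 1.6, 2.0 and 5.1 ppm, which I can verify with COSY and HSQC. The supposed melanin marker at 7.2 ppm should vanish, as should the probable protein at 3.7 ppm.

Even then, I cannot supply their proportions. The melanic part has too few protons to show up, so its amount needs another technique. I can tell them which lipids stay with the pigment, adding that persistence only suggests covalent attachment.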